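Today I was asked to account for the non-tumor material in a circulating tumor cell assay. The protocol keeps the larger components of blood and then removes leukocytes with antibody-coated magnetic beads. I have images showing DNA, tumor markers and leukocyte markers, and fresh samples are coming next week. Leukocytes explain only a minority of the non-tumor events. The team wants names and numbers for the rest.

What catches my attention is that neither enrichment step requires an intact cell. A nucleus stripped of cytoplasm can meet the size cutoff, and it has no surface antigens for the beads to catch. More antibodies would miss it too. My working guess is that bare nuclei are roughly two thirds of the unlabeled events, with erythroblasts well behind, although that estimate is weakly supported and depends on the protocol.

To test it, I will add concanavalin A for the nuclear envelope, setting its cutoff against whole cells and purposely isolated nuclei. With tumor cells excluded, I will score four exclusive groups: lectin-positive nuclei, CD45/CD16-positive leukocytes, glycophorin A-positive erythroblasts, and megakaryocytes with continuous CD41 and matching shape. Mixed or blank patterns get no name.

Each group goes into the report per milliliter of starting blood and as a share of all non-tumor DNA events. Brightfield should show no cytoplasm around the nuclei, and healthy blood will be my process control. If I explain much less than nine tenths, I will question my staining first. None of this will tell me where the nuclei originated.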